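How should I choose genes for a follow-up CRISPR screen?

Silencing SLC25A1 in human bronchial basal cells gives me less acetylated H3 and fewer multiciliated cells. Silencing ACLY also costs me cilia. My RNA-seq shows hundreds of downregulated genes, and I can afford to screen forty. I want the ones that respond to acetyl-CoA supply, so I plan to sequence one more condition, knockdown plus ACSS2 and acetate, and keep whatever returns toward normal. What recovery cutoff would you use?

Change the extra condition before choosing a cutoff. In airway cells short of exported citrate, ACSS2 plus acetate is likely to depress ciliation further, even though ACSS2 raises total acetyl-CoA. Your filter could discard the very genes you want. ACLY and ACSS2 probably feed functionally different pools, although that is an inference and excess ACSS2 might itself be harmful.

Build your shortlist from restoration of the citrate route.

1. Add back knockdown-resistant SLC25A1, with transport-dead R282H as its comparator. Match their protein levels.

2. Prepare a citrate arm. Basal cells barely express the uptake transporter SLC13A5, so introduce it, culture with and without citrate, and verify that intracellular citrate increases.

3. Validate both arms before paying for sequencing. Bank RNA around day 2 at the air-liquid interface, and assay FOXJ1 promoter accessibility and H3K27 acetylation then. At about three weeks, measure ciliated area and FOXJ1 mRNA in sister inserts, counting goblet cells to detect a general differentiation block.

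4. Sequence the banked samples. Favor genes that fall with both knockdowns, recover with wild-type carrier but not R282H, and improve with SLC13A5 plus citrate relative to SLC13A5 alone.

5. Rank these by fractional recovery, calculated as (rescued − knockdown) / (control − knockdown), and take the top forty that behave consistently across replicates. Citrate should give only partial rescue, so demanding normal expression would lose good candidates.

If you still want an ACSS2 arm, use it to ask whether the source matters. Vary enzyme and acetate independently in control and silenced cells, and allow for movement either way. Check the medium first, because around 2 mM acetate may already be saturating. Never exclude a gene just because this arm fails to restore it.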